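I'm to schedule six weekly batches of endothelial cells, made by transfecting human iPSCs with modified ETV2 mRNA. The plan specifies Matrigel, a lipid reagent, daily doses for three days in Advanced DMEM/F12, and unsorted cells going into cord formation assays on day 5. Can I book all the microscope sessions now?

This calendar assumes that delivering the factor is enough, whatever the cells are sitting in. Yet culture conditions can change how much of a population ends up converted, and every batch would inherit the same shortfall.

Advanced DMEM/F12 contains insulin. If it hampers conversion here, I'd see poor cords and waste weeks adjusting the transfection.

With doxycycline-induced ETV2, a medium built on this base can give about 30% purity, against over 90% in plain DMEM/F12, and insulin alone does harm. The cause is unknown and labs' results conflict. For mRNA it's only a suspicion, especially as transfected cells might tolerate bare medium poorly.

Before booking, I'll seed 200,000 cells/cm² and transfect nearly confluent wells in each base, measuring CD31+CD144+ purity and yield on day 3. If unsupplemented medium is purer and leaves enough survivors, I'll accept its losses and schedule expansion on collagen IV before each assay.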